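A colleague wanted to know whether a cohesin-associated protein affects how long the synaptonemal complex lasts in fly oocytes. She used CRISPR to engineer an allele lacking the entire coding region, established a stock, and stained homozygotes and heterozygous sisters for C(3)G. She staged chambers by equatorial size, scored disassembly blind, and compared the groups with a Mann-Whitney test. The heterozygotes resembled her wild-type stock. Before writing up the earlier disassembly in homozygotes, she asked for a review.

The heterozygous sisters are appropriate controls. Such animals become doubtful when an engineered allele makes a protein that enters a structure and is then cleaved or degraded. For cohesin, that can produce around half the complete defect despite a wild-type copy. Those heterozygotes belong in a partial-loss group, measured against animals whose target stays intact. The effect is not seen consistently across laboratories, so anyone using acute removal should test heterozygotes both induced and uninduced.

Her allele has no coding region and makes no protein. Every molecule the sisters incorporate is wild type, and none is experimentally destroyed. Their resemblance to the wild-type stock also answers the ordinary question about dosage.

She should keep her analysis and report both stage distributions, the shift and the test result. As usual, she should confirm that persistent centromeric dots were not counted as intact complex, and show how well the complex first assembled. Since the protein was missing throughout, she can conclude that its absence shortens the complex's life, while leaving open when it acts.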